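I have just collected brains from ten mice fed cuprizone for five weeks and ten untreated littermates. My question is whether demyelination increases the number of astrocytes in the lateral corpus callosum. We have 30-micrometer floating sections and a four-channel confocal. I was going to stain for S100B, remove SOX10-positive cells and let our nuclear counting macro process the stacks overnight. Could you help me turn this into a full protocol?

A quick S100B count could come out about a third too low and give you the wrong difference between diets. Many lateral callosal astrocytes lack S100B, and if their share shifts with cuprizone, your count changes even when the total does not. Removing SOX10-positive cells eliminates oligodendroglia but cannot restore unstained astrocytes.

1. Make GFAP your starting choice for this demyelinated region, even though it suits your macro less well. This decision matters more than any software setting.

2. Test that choice on spare sections from both groups, stained for GFAP, S100B, SOX10 and DAPI. Sort the SOX10-negative cells into GFAP only (G), S100B only (S) and double-positive (B). Calculate coverage as (G+B)/(G+S+B) for GFAP and (S+B)/(G+S+B) for S100B. True coverage may be lower, because some astrocytes may lack both.

3. Keep the marker whose coverage is high and similar in treated and untreated mice. If neither passes, try ALDH1L1 and validate it in these sections.

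4. Image at the same distance from the midline in every mouse. Analyze any midline fields separately.

5. Adapt the macro, because GFAP leaves the nucleus unstained. Segment DAPI nuclei in three dimensions and score a shell around each. Accept only signal continuous with a cell body or emerging processes, since reactive fibers also brush past other cells' nuclei.

6. Compare the macro with blinded manual counts in each group, and count by hand if it fails. Agreement tests only the scoring, as neither you nor the macro can see an unlabeled astrocyte.

7. Name the marker in your result, as in "GFAP-positive astrocytes." Reactivity raises GFAP, so confirm an increase with an independent marker before concluding that there are more cells.

Do not scale up S100B counts by a fixed factor. Evidence on the size of the shortfall is limited, and your own co-stain is the best guide to your mice.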